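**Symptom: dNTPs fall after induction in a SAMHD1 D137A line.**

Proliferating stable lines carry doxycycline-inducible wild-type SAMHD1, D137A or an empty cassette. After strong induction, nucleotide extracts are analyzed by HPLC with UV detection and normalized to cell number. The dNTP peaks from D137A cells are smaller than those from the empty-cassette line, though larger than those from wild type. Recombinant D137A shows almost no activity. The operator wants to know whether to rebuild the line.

The usual response is to blame the clone or the extraction, on the assumption that an enzyme that is inactive in a tube must be inactive in cells. That assumption is unsafe for regulatory mutants. D137A has impaired allosteric activation and an intact catalytic site, so partial depletion is plausible under strong induction.

**Main fix:** Make a line expressing the catalytic mutant D207N, and use it as the hydrolase-dead control. Adjust induction until immunoblots show comparable SAMHD1 levels, and treat the empty-cassette line with doxycycline too.

**Then work through these checks.**

1. Label every mutation as catalytic or regulatory. D207N should resemble the empty cassette, D137A should be intermediate, and any T592 variants should resemble wild type. There is no standard value for the intermediate level.

2. Convert peaks to amounts per cell. For each dNTP, compute R = (empty − mutant) / (empty − wild type), where zero is no depletion and one matches wild type. Obtain error estimates from independent inductions, and test the mutant against both references. Do not report R as relative enzyme speed, because cells also make and use dNTPs.

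3. Verify that D207N gives R near zero. If it does not, examine clonal differences and sample handling first. Confirm the order of the lines with a polymerase incorporation assay.

4. Where R is positive, lower doxycycline until expression approaches native levels, and try a knockout background. These checks probe compensation by abundance and assistance from endogenous SAMHD1, respectively. Neither is an established cause.

5. Score downstream effects in their own assays, since a lost phenotype does not establish lost hydrolysis.

**Limits:** Support for this pattern is thin and varies between laboratories, so confirm it in your lines. Resting cells, native expression levels and other enzymes may behave differently.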